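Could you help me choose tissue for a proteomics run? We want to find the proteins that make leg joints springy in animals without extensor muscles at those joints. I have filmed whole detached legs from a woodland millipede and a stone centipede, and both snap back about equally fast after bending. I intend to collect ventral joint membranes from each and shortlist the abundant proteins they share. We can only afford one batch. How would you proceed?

First establish that both membranes are springs. A millipede's narrow coxa can apparently hold hemolymph in a detached leg, letting your bend create the pressure that reopens it. Your two species could look identical for different reasons, and selecting shared proteins might discard the ones you want.

For each species, use fresh specimens relaxed by ethyl acetate killing, in buffered saline. Look at the coxal opening. Film equal bends on attached legs, with and without trunk compression, then on detached legs, watching for slowing over successive trials.

Now make the deciding cuts. Take off the coxa and retest, since sudden sluggishness points to trapped fluid. Then cut midway through the segments flanking one joint, leaving both ends open. If it still snaps back, divide the ventral membrane without touching the dorsal hinge.

Submit a membrane as spring tissue only if recoil survives isolation and fails after that last cut. Treat an apparently hydraulic species as a comparison group. This screen rests on sparse evidence, so check for dissection artifacts by measuring torque across angles at set pressures.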